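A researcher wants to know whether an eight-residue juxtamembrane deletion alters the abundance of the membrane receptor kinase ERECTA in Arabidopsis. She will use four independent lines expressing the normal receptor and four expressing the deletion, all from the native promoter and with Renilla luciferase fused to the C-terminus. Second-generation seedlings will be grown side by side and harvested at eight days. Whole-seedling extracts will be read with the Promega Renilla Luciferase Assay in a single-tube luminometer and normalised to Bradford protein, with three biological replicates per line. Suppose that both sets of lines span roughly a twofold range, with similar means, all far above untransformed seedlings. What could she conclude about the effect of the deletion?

Each receptor is made with one luciferase attached, so light per unit of extracted protein should report steady-state fusion abundance. Signals far above those of untransformed seedlings exclude background luminescence as the reason for the similar means.

The first concern is whether light really tracks the fusion. Plant extracts can absorb light or inhibit the enzyme, and cleavage could release active luciferase. However, both sets contain the same reporter in extracts of equally aged seedlings grown together, so quenching should be much the same. The deletion is separated from the tag by the whole kinase domain and is unlikely to alter light output per molecule. To conceal a major loss of receptor, free luciferase would have to accumulate preferentially in the deletion lines and nearly replace the missing signal. That is possible, but nothing here points to it, and normal vacuolar or proteasomal disposal would generally destroy the reporter activity too. An immunoblot could confirm the size of the fusion, but the comparison is reasonable without one.

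The second concern is that insertion site and copy number, including segregation in the second generation, could obscure an effect. Pooling seedlings averages much of the segregation, and the observed twofold spread shows how large the remaining variation is. As a rough estimate, four lines per construct could miss a difference of 30–50%, whereas a severalfold change would pull the two ranges apart. Hiding that would require the insertions to compensate consistently in one direction, which is unlikely.

She can conclude that the deletion has no large effect on steady-state ERECTA fusion abundance in eight-day-old seedlings, although a modest change remains possible. If the deletion lines fail to complement, a gross shortage of receptor would be an unlikely explanation. The measurement does not establish whether the receptor reaches the plasma membrane or signals normally.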